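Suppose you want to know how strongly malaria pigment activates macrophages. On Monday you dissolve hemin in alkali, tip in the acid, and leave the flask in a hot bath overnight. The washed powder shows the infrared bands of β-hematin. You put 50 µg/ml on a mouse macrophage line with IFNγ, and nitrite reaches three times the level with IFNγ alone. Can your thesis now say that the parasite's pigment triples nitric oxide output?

First, measure your crystals, because infrared bands look the same at any size. Scanning electron microscopy should show uniform lengths of 0.8–1.0 µm, much like the parasite's. In Cu Kα powder diffraction, the (031) and (131) peaks should be about 0.3° wide at half maximum, allowing for instrument broadening. Widths near 0.8° indicate nanocrystals.

Hurried, unstirred precipitation favors clumps of those nanocrystals, and they stimulate more per microgram. Expect roughly a tripling where parasite-sized synthetic crystals give a doubling, although those figures rest on one mouse line.

If the batch fails, remake it. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Keep stirring while dripping in propionic acid over 20 minutes to about pH 4. Hold unstirred at 70°C for 18 hours, wash with bicarbonate, water and methanol, dry, and measure again.

So have you exaggerated what real pigment does? You cannot tell yet. Natural pigment carries lipids, and limited evidence suggests it can outdo acid-precipitated material. Run it beside your checked batch at equal heme doses before writing that sentence.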